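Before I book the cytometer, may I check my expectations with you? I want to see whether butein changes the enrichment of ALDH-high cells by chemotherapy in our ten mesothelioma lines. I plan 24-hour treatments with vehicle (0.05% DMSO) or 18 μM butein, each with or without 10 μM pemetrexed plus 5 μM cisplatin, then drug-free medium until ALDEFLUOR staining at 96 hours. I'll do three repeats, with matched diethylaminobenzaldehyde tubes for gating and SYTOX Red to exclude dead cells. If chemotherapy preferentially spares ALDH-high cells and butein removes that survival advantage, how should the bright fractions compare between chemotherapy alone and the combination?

The bright fraction depends on both which cells survive and how much fluorescent product their ALDH makes during staining, so it is worth asking whether butein could simply dim the assay. It is a reactive polyphenolic chalcone, and direct enzyme inhibition is conceivable while it is present. However, you stain 72 hours after removing it, following a medium change, harvesting and resuspension in assay buffer. A reversible inhibitor would have to remain inside cells at an effective concentration through all that, which is unlikely for a small, readily conjugated compound. Even covalent inhibition would have to outlast three days of new enzyme synthesis. I would expect little residual effect, and your butein-only arm would reveal substantial lasting suppression.

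The recovery period could also blur the difference, because survivors regrow and can switch ALDH state. To erase it, they would need to return almost completely to their starting mixture within three days. That is unlikely after pemetrexed and cisplatin, whose arrest and killing continue well beyond washout. Sampling at 96 hours usefully allows that selection to happen.

Finally, chemotherapy can enlarge cells and raise their background fluorescence. A gate borrowed from vehicle cells could miscount them, but your matched diethylaminobenzaldehyde tubes account for that shift in each condition, and SYTOX Red removes dead cells that cannot retain the product.

Under your hypothesis, chemotherapy alone should raise the ALDH-bright fraction above vehicle, and the combination should give a lower fraction than chemotherapy alone. If the advantage is removed completely, it should fall to about the butein-only level, which will be near vehicle if butein does little by itself. Compare the chemotherapy-induced enrichment with and without butein within each line, since baselines will differ, and record viable cell totals so that you can convert fractions into numbers of surviving bright cells. I would go ahead and book.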